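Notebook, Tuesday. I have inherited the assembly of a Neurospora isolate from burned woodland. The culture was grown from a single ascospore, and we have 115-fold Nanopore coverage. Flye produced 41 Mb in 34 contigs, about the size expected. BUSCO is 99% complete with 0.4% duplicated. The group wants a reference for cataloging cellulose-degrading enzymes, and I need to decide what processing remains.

A hasty catalog made from this unpolished draft could mistake small indel errors for frameshifts and report working enzymes as pseudogenes. Base accuracy deserves my time.

Does the assembly need rebuilding first? I would consider that for a very heterozygous diploid that stayed duplicated and fragmented after one purge_dups pass. Competing alleles break contigs, so I would drop the reads assigned to haplotigs and assemble afresh until none were flagged, then pick the round with the best balance of contiguity and duplication.

But this culture came from one ascospore, and its assembly has the size and negligible duplication of an ordinary haploid Neurospora. There are no competing alleles here. The remaining gaps are more likely to be centromeric repeats or ribosomal DNA, and throwing away reads would only weaken the assembly.

I will follow the usual route. I will polish with the full read set, check for contamination, set aside the mitochondrial contig and confirm even depth. Then I will rerun BUSCO, annotate, and inspect the read alignments over any enzyme gene that still looks disrupted.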